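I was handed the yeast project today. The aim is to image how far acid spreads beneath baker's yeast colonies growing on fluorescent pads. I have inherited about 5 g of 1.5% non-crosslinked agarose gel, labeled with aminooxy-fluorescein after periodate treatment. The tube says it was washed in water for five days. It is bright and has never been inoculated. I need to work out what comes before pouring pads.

Fluorescein glows whether or not it is attached to agarose, but only mobile molecules can refill a bleached spot. Brightness therefore tells me little about coupling. Five days in water could easily have left half the signal free to wander and distort my acid profiles, and another week might not fix that.

I have 75 mg of polymer. Keeping a scrap as a positive control, I will rinse the remainder with water, acetone and DMSO, then dissolve it completely in 10 mL DMSO in the dark. I will precipitate it with acetone, filter, rinse and soak it overnight in 100 mL acetone. I cannot tell whether dissolving or soaking does more, so both stay. Water and acetone rinses and two days of drying follow.

My acceptance test will be photobleaching inside a recast gel, since blank washes could miss slow release. I will track several 10 µm spots for 500 seconds, and one for 1–2 hours. The control should refill while the purified gel's spots stay dark. If they brighten, I will repeat the cycle.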